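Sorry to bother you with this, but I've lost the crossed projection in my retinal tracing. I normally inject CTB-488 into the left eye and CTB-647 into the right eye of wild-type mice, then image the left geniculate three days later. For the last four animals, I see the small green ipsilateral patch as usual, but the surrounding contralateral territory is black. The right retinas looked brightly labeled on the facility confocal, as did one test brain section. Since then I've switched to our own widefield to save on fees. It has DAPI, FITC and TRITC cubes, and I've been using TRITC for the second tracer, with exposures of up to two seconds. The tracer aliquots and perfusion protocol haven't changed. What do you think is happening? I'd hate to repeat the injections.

Your crossed projection is almost certainly still there, but the TRITC cube can't see it. The 647 dye absorbs near 650 nm and emits near 670 nm, whereas a TRITC cube excites at around 550 nm and typically collects at about 570 to 620 nm. Longer exposures won't make up for that mismatch. In the left geniculate, the crossed input comes from the right eye, so the black territory is exactly where your CTB-647 should be. The bright retinas and test section on the confocal also show that the tracer was taken up and, at least in that animal, transported.

To confirm, put one of the black sections back on the confocal with the 633 or 640 nm laser, or on any widefield with a Cy5 cube. Take a section from each of the four animals and you can settle it in one short booking. Judge it on the screen, since far-red fluorescence is barely visible through the eyepieces. Meanwhile, keep the slides dark at 4°C. You shouldn't need to repeat any injections.

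For your own microscope, the lasting fix is a Cy5 cube, with excitation around 620/60, a dichroic near 660 and emission around 700/75. Borrow one first if you can, because some LED sources have little red output, and color cameras often have an infrared-blocking filter that cuts much of the signal. Your bright test section is the ideal control for that trial. If the lamp or camera would need replacing too, a facility widefield or slide scanner is usually cheaper than the confocal and is fine for this batch.

For future animals, you could instead put CTB-555 in the right eye, which suits your TRITC cube and pairs well with CTB-488. Check a single-labeled sample of each for bleed-through if you measure overlap between the two eyes' territories.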